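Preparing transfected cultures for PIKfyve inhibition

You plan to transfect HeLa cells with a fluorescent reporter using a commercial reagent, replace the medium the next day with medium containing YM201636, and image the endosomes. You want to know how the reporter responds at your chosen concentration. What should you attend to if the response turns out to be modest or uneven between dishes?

Attend first to drug delivery. YM201636 can precipitate easily when transfection reagents are present, a finding from informal bench work, and whatever precipitates is missing from the dissolved dose. Vacuoles do not exclude this, because HeLa cells respond mildly to just 100 nM over four hours.

Make up the drug in fresh medium that has never touched the reagent. Remove the old medium, wash all dishes, including controls, at least three times with complete medium, and then dose. This works in transfected HeLa cells. Inspect each dish microscopically for precipitate before judging its response.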